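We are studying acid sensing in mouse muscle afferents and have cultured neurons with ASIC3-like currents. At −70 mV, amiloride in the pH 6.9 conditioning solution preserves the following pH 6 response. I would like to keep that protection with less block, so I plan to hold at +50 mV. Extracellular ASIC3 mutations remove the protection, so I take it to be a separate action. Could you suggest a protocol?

Expect to lose most of the protection too. In ASIC3, amiloride's steady-state desensitization shift almost disappears at positive voltage, probably because it depends on pore occupancy. Those mutations alter drug-free gating, so they need not mark a binding site.

Record conditioning curves with and without drug at both potentials, sampling every 0.05–0.1 pH units near the control midpoint, and compare the shifts. Assess block, decay and weak-acid activation individually, since the last two effects can persist without protection. Native channels may be heteromers, so let your own curves decide.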